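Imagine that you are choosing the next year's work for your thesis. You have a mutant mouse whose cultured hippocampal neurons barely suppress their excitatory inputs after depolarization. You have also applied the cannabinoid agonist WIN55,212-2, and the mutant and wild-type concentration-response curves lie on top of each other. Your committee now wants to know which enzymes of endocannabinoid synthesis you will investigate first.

Tell them the receptor is still a suspect. A powerful agonist like WIN probably needs so few receptors that even its EC50 can survive a serious loss of CB1 function. So, in both genotypes, apply the natural agonist 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, stimulating at 0.1 Hz. If both inhibit less in mutants, study CB1 signaling. If both work normally, pursue supply. Evidence for this masking is mixed across laboratories, which is why you check your own neurons before committing the year.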